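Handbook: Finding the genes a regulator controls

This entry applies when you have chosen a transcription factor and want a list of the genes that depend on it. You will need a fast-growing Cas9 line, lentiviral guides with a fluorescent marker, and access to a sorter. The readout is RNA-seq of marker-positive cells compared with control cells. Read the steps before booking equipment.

Each library averages null cells with cells that remain functional despite carrying a guide. As they divide, competition or compensation can erase a strong day 3–5 response by about day 7, even for a "non-essential" gene.

1. **Book day 4, or day 2 for essential genes.** Waiting for complete editing risks losing the signal.
2. **Pilot days 2, 3, 4, 5 and 7 with matched controls.** Take the earliest reproducible response. Fading is not seen in every lab, and protein stability shifts the timing, so test it locally.
3. **Record frameshifts or protein loss, and marker frequency relative to a Cas9-free culture.** These help distinguish dropout from adaptation.
4. **Use three guides and eight replicates of a few hundred cells.** Mixed pools give small effects, so accept FDR < 0.1 and |log2 fold change| > 0.2.
5. **Include non-targeting and safe-locus controls, and compare guides, days and experiments.** This exposes artefacts.
6. **Repeat any late negative on days 3–5.** Deeper sequencing cannot recover a response that has ended.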